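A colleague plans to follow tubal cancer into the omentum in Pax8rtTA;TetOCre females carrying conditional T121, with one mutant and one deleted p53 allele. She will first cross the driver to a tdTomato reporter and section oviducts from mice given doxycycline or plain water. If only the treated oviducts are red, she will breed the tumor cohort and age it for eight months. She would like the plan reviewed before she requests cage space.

The plan needs thymus sections from both groups. This driver recombines in thymic epithelium without doxycycline even when the oviduct stays unlabeled, so her test would give false reassurance. With T121, the thymus overgrows and restricts breathing, and nearly all mice die within about two months. The leak is the likely cause, though induced recombination may add to it. Validation should cover organs the mutation could harm as well as those that express the promoter.

She should co-stain both organs for epithelium, using Cre-negative reporter littermates to set background. Thymic label shows only that recombination occurred. To learn the consequences, she should pilot the full genotype on and off doxycycline, comparing breathing and thymus weight with Cre-negative littermates, since both driver groups could become ill.

An eight-month cohort of these mice is unrealistic. Oviduct organoids of her genotype, recombined in culture and placed in the ovarian fat pad, can spread through the peritoneum of nude mice, although those hosts lack normal T cell immunity. I recommend requesting the cages for grafts.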